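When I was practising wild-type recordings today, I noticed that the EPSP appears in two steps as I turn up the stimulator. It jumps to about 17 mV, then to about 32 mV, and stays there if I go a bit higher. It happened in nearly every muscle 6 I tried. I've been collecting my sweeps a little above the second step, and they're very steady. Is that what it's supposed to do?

Yes, that's exactly right. Muscle 6 is innervated by two excitatory motor neurons, Ib and Is, whose axons usually have different thresholds. The first step is one being recruited, and the second is both together. Your 32 mV is a normal compound EPSP, and that combined response is what most studies report.

Keep finding the second step afresh for each muscle and stimulating comfortably above it, around 1.2 to 1.5 times that threshold. If a sweep suddenly falls to about half size, one axon has dropped out, so nudge the stimulus up or check that the nerve is snug in the suction electrode. The occasional muscle with a single full-sized step is fine too, as the two thresholds can nearly coincide.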